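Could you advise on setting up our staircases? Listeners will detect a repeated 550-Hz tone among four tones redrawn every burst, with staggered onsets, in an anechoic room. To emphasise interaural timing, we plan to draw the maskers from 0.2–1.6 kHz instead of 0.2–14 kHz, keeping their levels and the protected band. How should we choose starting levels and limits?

Masker tones landing on the signal are the usual fear, but your protected band still excludes them. I'd look instead at the way a few unpredictable distractors are being gathered around the target. Detection in such scenes depends on telling target from background, and closer neighbours probably make that harder, beyond any energy they add. Your low tones would be those neighbours, so tracks planned from density alone could start below threshold or hit their ceiling.

Narrowing this masker to three octaves can cost roughly 20 dB, where density predicts only a few. That figure rests on thin evidence, so pilot an energetic reference: the same four tones, levels and timing, placed within a third of an octave of 550 Hz. Take that threshold as your first estimate for the narrow, co-located masker. Until you have it, allow 20 dB above the broadband threshold, start comfortably higher still, and raise the ceiling to suit, within safe listening limits.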